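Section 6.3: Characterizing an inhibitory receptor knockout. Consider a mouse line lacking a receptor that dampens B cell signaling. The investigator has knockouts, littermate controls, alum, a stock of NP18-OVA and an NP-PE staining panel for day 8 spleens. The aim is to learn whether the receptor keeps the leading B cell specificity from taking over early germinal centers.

Lower the hapten density until NP binders and OVA binders coexist, and stain for both. NP18-OVA leaves NP dominance so little room to grow that a real effect can disappear, even in mixed chimeras. Pilot conjugates near NP3-OVA and NP9-OVA in wild-type mice, choosing one that favors OVA and one that favors NP. Immunize both genotypes with each, then compare the per-mouse ratio of normally dominant to subdominant germinal center cells. If the receptor restrains dominance, its loss should favor OVA with the lighter conjugate and NP with the heavier.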